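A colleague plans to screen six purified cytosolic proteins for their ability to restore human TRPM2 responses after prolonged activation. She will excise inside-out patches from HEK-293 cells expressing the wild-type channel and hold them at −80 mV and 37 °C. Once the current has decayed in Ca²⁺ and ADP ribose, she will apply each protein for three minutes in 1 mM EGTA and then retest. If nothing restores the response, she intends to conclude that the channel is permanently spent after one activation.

The screen can show whether these proteins help in EGTA, but it cannot support that last conclusion. Human TRPM2 stays inactivated for minutes in 1 mM EGTA, which leaves about 1 nM free Ca²⁺. Yet part of its current can return in the stronger chelator CDTA, estimated to leave low picomolar Ca²⁺. The inactivated channel probably holds Ca²⁺ too tightly for EGTA to unload it, although removal of Zn²⁺ or Mg²⁺ could also be responsible. Support for this recovery goes no further than an unquantified example recording, so she should test it before spending any protein.

1. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath solutions to maintain PIP₂ and block endogenous currents.
2. Inactivate the channels with about 110 µM Ca²⁺ and 32 µM ADP ribose.
3. On separate patches, wash for equal times with 1 mM EGTA, with 10 mM CDTA loaded to about 1 nM free Ca²⁺, or with plain 10 mM CDTA. Leave Mg²⁺ and ADP ribose out of all three.
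4. Retest with a 1–2 s agonist pulse. Use few pulses, because each can inactivate a substantial fraction of the recovered channels.
5. If a wash works, try durations from ten seconds to several minutes, without counting on a reliable time constant or plateau.

Recovered channels appear to inactivate much faster than fresh ones, so she needs a protein-free wash control to avoid crediting that change to a candidate.

The three washes should settle her protocol. If Mg²⁺-free EGTA restores current, she can drop CDTA. If Ca²⁺-loaded CDTA works but EGTA does not, she should suspect another action of CDTA and avoid choosing buffers by calculated Ca²⁺ alone. If only plain CDTA works, she should keep it as the screen's recovery control and take Ca²⁺ trapping as her working explanation.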